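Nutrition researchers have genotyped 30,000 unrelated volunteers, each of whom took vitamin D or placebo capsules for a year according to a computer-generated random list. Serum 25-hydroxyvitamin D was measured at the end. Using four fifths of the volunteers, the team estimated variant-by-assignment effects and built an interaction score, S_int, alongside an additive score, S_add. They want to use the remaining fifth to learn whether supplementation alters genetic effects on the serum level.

**1. When can multiplying an interaction score by the recorded exposure give the wrong direction?**

This happens when the exposure is heritable and the outcome modifies its genetic effects. That possibility calls for the exposure's polygenic score in the product and tests both ways.

**2. Could that happen here?**

No. Capsules were allocated randomly, so neither genes nor serum levels influenced assignment.

**3. What should the team fit?**

They should fit serum level ~ S_add + assignment + S_int + S_int×assignment + covariates. They test the product with robust standard errors, since residual variance may differ between arms.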